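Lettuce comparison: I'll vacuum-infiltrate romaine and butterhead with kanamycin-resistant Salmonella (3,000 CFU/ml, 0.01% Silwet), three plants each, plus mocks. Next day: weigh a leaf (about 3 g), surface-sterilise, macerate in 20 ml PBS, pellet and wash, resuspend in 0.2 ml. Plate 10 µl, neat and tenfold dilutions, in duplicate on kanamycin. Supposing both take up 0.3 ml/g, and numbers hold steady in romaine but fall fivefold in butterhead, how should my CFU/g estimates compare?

Start with how many cells reach the plate. Uptake of 0.3 ml/g at 3,000 CFU/ml gives 900 CFU/g, or 2,700 in a 3 g leaf. Plating 10 µl of 0.2 ml samples a twentieth, so full recovery gives about 135 colonies for romaine and 27 for butterhead.

With so few bacteria, could pipetting and sampling error distort the comparison? Counting noise across duplicate neat plates is roughly 6% and 14%, and pipetting adds perhaps 5–10%, far too little to hide a fivefold difference. The tenfold dilutions, at about 14 and 3 colonies, are only a cross-check.

Recovery also matters, since sterilising and washing lose cells, and leaf debris can swell the suspension beyond 0.2 ml. These effects could lower both estimates, but would have to be severalfold worse in romaine to erase the gap. That is unlikely with similar leaves handled identically.

You should see romaine about five times higher, at roughly 900 versus 180 CFU/g, or proportionally less with incomplete recovery. Spread the neat aliquots so colonies stay countable, and calculate CFU/g as mean colonies multiplied by the actual suspension volume in µl, divided by 10 and by leaf weight.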